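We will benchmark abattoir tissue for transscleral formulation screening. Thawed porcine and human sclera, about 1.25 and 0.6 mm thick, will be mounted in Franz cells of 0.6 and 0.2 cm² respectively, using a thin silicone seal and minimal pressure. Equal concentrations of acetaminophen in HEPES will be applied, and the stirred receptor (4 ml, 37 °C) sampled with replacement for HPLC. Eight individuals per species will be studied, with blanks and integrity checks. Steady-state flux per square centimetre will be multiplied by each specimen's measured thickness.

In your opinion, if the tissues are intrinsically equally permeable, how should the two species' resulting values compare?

The usual Franz cell calculation suits skin and thin membranes, where the barrier is much thinner than the aperture is wide and supplies nearly all the resistance. Sclera is thick and fairly permeable, so both assumptions deserve a look.

In thick tissue, drug spreads sideways under the flange, raising flux per nominal area. The excess depends on thickness relative to aperture radius. Your radii are about 4.4 mm for pig and 2.5 mm for human, giving ratios of 0.29 and 0.24. As a rough estimate, both fluxes will be inflated by 10 to 15%, leaving only a few percent between species. Your larger cell largely compensates for the thicker tissue.

Unstirred liquid also adds resistance that does not scale with thickness, penalising the thinner human pieces more. However, a layer of roughly 0.1 mm is small beside 0.6 mm of sclera, in which diffusion is several times slower. That should again shift the comparison by only a few percent.

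You should therefore get approximately equal thickness-normalised values. Human flux per square centimetre will be about 2.1 times the porcine flux, and multiplying by measured thickness will remove that difference, with any residual bias probably smaller than the variation between individuals.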